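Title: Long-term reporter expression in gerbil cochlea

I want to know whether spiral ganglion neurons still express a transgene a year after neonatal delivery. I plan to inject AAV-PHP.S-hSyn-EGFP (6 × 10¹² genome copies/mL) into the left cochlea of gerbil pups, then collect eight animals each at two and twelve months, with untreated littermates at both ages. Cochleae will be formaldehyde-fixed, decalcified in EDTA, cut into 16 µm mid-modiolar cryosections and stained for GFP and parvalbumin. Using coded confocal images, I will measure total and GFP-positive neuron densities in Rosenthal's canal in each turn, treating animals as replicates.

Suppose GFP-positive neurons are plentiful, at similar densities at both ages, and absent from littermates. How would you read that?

The first alternative to consider is that the late signal is something other than GFP. Aging neurons accumulate autofluorescent lipofuscin, and formaldehyde adds background. However, untreated littermates share the age, fixation and staining of the injected animals, so their lack of positive cells argues strongly against both autofluorescence and nonspecific antibody binding. They also avoid the weakness of using the opposite ear, which vector can reach through the cochlear aqueduct in pups.

Leftover protein is another possibility, but EGFP turns over on a scale of roughly days, far too quickly for neonatal synthesis to explain staining a year later. Continued production is plausible because spiral ganglion neurons do not divide and therefore do not dilute episomal AAV genomes.

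Neuron loss could make a stable positive percentage misleading, but the plan measures both total and GFP-positive densities in each turn, so substantial loss should be visible against the littermates. Growth is unlikely to distort the comparison, since the cochlea is essentially adult in size by two months. Counting profiles in sections introduces some bias, though it should be similar at both ages. EDTA decalcification generally preserves antigens, and plentiful staining would show that detection worked.

The remaining limits concern scope. Antibody staining can score a neuron as positive despite a fall in its GFP content, and separate groups of eight cannot exclude a modest decline in numbers. Neither affects the stated question of whether expression is still present.

The result can be read, with high confidence, as showing that spiral ganglion neurons still express the transgene twelve months after neonatal delivery, with no evident fall in the density of expressing cells after two months. The risk of an artifact producing this pattern is low, and the study should go ahead as planned.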